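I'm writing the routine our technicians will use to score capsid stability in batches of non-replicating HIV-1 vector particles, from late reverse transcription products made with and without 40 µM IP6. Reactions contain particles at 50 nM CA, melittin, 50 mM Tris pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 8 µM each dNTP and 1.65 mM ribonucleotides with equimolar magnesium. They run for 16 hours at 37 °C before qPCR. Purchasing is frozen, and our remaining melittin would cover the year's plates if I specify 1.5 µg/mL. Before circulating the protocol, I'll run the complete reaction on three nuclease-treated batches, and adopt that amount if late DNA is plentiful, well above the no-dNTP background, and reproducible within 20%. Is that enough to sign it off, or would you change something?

Plentiful late DNA above the no-dNTP background would exclude residual plasmid as the main signal and show that nucleotides and magnesium are adequate. Agreement within 20% would establish precision. The score, however, depends on the difference made by IP6, and the proposed trial tests only the complete reaction.

The melittin is not obviously insufficient. At 1.5 µg/mL it is about 0.5 µM. Taking typical values of 2,500 CA molecules and 300,000 lipids per particle, 50 nM CA represents 20 pM particles and 6 µM lipid, or about one peptide per twelve lipids. That would be ample if it all bound. However, the estimate omits contaminating vesicles and the 15 µM albumin, a roughly thirtyfold excess over melittin, and binding to such dilute membranes may be incomplete. If only a tenth reached the envelopes, the ratio would fall below one per hundred, where permeabilisation can be partial or transient. Nothing stated excludes that.

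Abundant DNA would not exclude it either, since small nucleotides have 16 hours to enter even slightly leaky particles. A largely intact envelope could meanwhile retain free CA and some packaged IP6. A typical few hundred IP6 molecules amount to roughly 0.5 mM inside a particle, but only about 6 nM once dispersed, compared with the 40 µM added. Poorly opened particles might therefore keep their capsids stable and make DNA without added IP6. The risk is a strong, reproducible signal that passes every proposed criterion while making fragile batches look stable.

The trial is therefore not enough for sign-off. The same three batches should be run with and without IP6, both at 1.5 µg/mL melittin and at a clearly permeabilising reference level, for example 12.5 µg/mL. Each reference well costs only about eight routine wells' worth of peptide. Adopt 1.5 µg/mL if omitting IP6 sharply reduces late DNA and both yield and IP6 ratio match the reference within assay variation. Otherwise, specify the higher amount and run fewer plates. Confidence that this comparison is needed is high, although the economical dose may well pass.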